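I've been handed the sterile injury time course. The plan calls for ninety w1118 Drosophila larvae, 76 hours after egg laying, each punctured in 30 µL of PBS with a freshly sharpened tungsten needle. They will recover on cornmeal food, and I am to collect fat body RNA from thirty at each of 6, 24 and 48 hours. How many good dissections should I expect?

The arithmetic allows for no losses, yet I'll be making a hole in something that holds its contents under pressure. In any such system, what comes out needn't be just fluid. Soft structures can be pushed through too, and damaged on the way.

For a larva in PBS, those structures are the gut and fat body, and they come out regularly. The sharp needle is no guarantee against it. I can't put a number on the loss, but I should expect fewer than ninety, and if I fill the early samples first, the shortage will land on the 48-hour point. Making up numbers with damaged animals would mean reading RNA from torn fat body as the response to a small wound.

So I'll replace the PBS with mineral oil. I couldn't have deduced that oil keeps organs in, since it's a practical observation that remains unexplained. I'll use a 50 µL pool on about eight parafilm sheets and enter the side of abdominal segment 7 or 8. A small trial batch, scored for extrusion and for survival the next day, will tell me how many to start with. In both trial and experiment, wounded larvae and unwounded controls will spend ten minutes in oil on ice, and only intact ones will go on to food.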